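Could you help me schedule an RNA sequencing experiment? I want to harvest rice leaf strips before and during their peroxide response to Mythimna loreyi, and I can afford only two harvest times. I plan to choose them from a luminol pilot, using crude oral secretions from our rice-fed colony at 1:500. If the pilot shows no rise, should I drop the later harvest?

Crude secretions from rice-fed M. loreyi weaken luminol light at the very dilution you propose, with or without a plant response to measure. A level pilot could therefore lead you to cancel a harvest while a burst is under way. Water-treated strips would give no warning, as they receive neither the stimulus nor the interference.

Build the pilot this way instead. Load the secretions into dialysis tubing with a 3.5 kDa cut-off, dialyze, and recover the contents. Rest your strips in sterile water and take a starting reading. Add the recovered material to a final 1:100, give parallel strips water, and read again after one, three and five hours.

Ordinary rice may still give only a weak rise under these conditions. Any timing you obtain describes the high-molecular-weight fraction, since dialysis discards small molecules that might also stimulate the leaf, so use the same preparation for the sequenced samples.

Keep both harvests in the budget, and schedule the second after you have seen the dialyzed time course.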